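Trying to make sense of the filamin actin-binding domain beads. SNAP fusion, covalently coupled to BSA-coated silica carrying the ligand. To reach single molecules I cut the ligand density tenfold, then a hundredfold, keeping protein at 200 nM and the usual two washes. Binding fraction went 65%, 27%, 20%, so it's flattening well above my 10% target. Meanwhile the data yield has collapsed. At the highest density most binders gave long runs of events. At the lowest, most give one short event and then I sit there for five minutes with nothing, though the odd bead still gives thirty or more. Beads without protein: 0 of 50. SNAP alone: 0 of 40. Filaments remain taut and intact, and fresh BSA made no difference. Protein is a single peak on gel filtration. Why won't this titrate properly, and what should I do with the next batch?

Most likely some fusion protein is adsorbing to the beads without coupling. You kept it at 200 nM, so that background stays constant as the ligand falls. An adsorbed molecule probably binds actin, pulls off the bead and gives one short event, while your rare long runs come from covalent ones. Neither control tests this, because both lack the actin-binding domain.

Incubate ligand-free beads with 200 nM fusion, or preblock the fusion with about 20 µM free benzylguanine, and wash as usual. Roughly 20% binders, mostly with single events, would confirm it.

For the next batch, return to the tenfold ligand dilution. Subtracting the background leaves about 8% real binders there, against 1% at a hundredfold. After coupling, wash five times, including two washes with 0.05% Tween 20 and 0.5 M salt if the domain tolerates it, then change tubes and finish in assay buffer. Process ligand-free beads alongside and aim for almost no binders. If background persists, drop the protein to 10 to 20 nM and couple for longer, or switch to PEG-passivated beads.

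Count a bead toward your 10% target only if it gives at least two separate loaded events in a fixed search time, about three minutes if good beads bind twice a minute. Report single-event beads separately and keep them in the total tested, but out of your lifetime fits, since they may report anchor failure. Take lifetimes from repeat binders that always release in one step.

If the control is clean from the outset, consider damage in the trap, and try lower power with an oxygen scavenger.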